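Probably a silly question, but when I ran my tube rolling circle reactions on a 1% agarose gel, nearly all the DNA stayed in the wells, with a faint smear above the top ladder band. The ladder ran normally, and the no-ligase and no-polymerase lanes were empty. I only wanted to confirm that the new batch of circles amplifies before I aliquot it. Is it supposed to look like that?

Yes, that's what a good rolling circle reaction looks like. Phi29 makes single strands tens of kilobases long, which tangle into coils that barely enter a 1% gel, and the faint smear is the shorter material. Your empty controls show that the product depends on both ligation and polymerase, so go ahead and aliquot.

1. Make single-use aliquots in low-binding tubes, using 10 mM Tris at pH 8 with 0.1 mM EDTA.
2. Keep the stock concentrated, ideally 100 nM or more, and make working dilutions fresh, since very dilute DNA is easily lost to plastic.
3. Store them at minus 20 °C, and reserve a couple of aliquots, along with today's gel image, as the reference for your next batch.

The gel only gives a yes or no answer, because the brightness of DNA stuck in a well is a poor measure of yield. If you ever need to compare batches, amplify equal amounts of old and new circles with SYBR Gold or a molecular beacon in a plate reader at 30 °C and compare the initial slopes. For today's purpose, you already have what you need.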